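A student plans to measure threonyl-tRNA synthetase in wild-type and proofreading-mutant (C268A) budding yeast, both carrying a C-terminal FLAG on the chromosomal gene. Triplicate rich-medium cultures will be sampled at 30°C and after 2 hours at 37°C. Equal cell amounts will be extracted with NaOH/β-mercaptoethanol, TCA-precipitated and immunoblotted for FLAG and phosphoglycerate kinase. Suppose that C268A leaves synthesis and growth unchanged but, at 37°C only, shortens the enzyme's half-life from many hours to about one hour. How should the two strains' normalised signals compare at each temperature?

Alkaline lysis followed by TCA precipitation rapidly captures total cell protein and halts degradation. The FLAG signal divided by the phosphoglycerate kinase signal therefore reports the synthetase's abundance at sampling. That abundance reflects a balance between continuing synthesis and two kinds of loss, degradation and dilution by growth.

A tag could in principle disturb the enzyme, but it is on the only copy of an essential gene, so normal growth means that the tagged enzyme works adequately. Both strains also carry the same small tag. To distort the comparison, it would have to affect the mutant differently, and nothing here suggests that.

At 30°C, synthesis, degradation and growth are the same in both strains, so their normalised signals should be equal within experimental scatter.

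At 37°C, the mutant is lost faster. Taking a doubling time of roughly 90 minutes, dilution contributes a rate constant of about 0.46 per hour, which accounts for most of the loss of wild-type enzyme. A one-hour half-life adds 0.69 per hour in the mutant, giving a total of about 1.15 per hour. With synthesis unchanged, the mutant heads towards 0.46/1.15, or about 40%, of the wild-type level. After two hours, only about a tenth of the initial gap above that level remains, leaving it at roughly 45 to 50%. It does not fall to a quarter, as two half-lives might suggest, because new enzyme is being made throughout.

**The signals should match at 30°C, and the mutant should give roughly half the wild-type signal after two hours at 37°C.** Any general effect of warming on synthesis or on the loading control is shared by the strains, and triplicate blots in the linear range should resolve this twofold difference.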